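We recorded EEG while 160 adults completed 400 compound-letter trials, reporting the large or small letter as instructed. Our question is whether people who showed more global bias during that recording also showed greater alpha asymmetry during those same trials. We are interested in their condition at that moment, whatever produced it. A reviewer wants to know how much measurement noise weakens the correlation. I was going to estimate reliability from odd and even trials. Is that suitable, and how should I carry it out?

A hasty correction using the usual retest value for directed letters, around 0.3-0.4, would exaggerate your association. It would count real day-to-day variation in bias as measurement error.

Split-half reliability misleads when it is used to choose a lasting trait measure or forecast another session. Temporary states can influence both halves, and tasks differ greatly in how much of their score persists. You are relating two measurements from the same trials and asking about that moment. Those states are part of your signal, so your odd-even approach is appropriate.

1. Check each person's accuracy in every level-by-congruence cell. Investigate values below 0.6, which can indicate answering the wrong level, and apply one exclusion rule throughout.
2. Calculate bias as median correct local reaction time minus median correct global reaction time. Calculate alpha asymmetry from the same retained trials.
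3. Split trials into odd and even sets within each cell, and recompute both measures in each set.
4. Correlate the halves across people to obtain h for each measure. Convert each to full-length reliability with R = 2h/(1+h).
5. Correlate the full bias and asymmetry scores, and report this observed r as the main result.
6. Estimate the noise-corrected association as r/√(R for bias × R for asymmetry). This assumes independent errors. Since the measures share trials, check that correlations between opposite halves resemble those between the same halves. If they differ, use the average opposite-half correlation and divide by the square root of the product of the two uncorrected h values.
7. Resample participants a few thousand times, repeating the calculations to obtain 95% intervals for the reliabilities and both correlations.

Tell the reviewer that these coefficients describe precision during the recording, and word your conclusion as an association within that session. You do not need a second visit or a different task to answer this question.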